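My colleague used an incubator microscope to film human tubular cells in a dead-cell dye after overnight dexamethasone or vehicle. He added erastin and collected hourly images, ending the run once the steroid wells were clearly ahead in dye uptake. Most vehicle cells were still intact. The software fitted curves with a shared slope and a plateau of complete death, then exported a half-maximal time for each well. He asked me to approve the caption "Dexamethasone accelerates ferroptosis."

The recording stopped while most controls were alive. Everything afterward is extrapolated, and curves with a shared slope and plateau cannot cross. Real ones can. Dexamethasone depletes glutathione, encouraging early death, while also raising ferritin and restricting labile iron. Under erastin, the controls may overtake the treated cells within hours.

The essential repair is to film again through extensive control death, using the same pretreatment. Count live and total cells, and compute for each replicate and frame the steroid-plus-erastin viable fraction divided by the vehicle-plus-erastin viable fraction. Plot that ratio in place of half-maximal times or areas. It indicates harm below 1 and protection above 1. Test treatment by time in a model that allows for repeated imaging, and require opposite effects before describing a reversal.

Next, validate the images in companion wells using annexin V/7-AAD double-negative counts, LDH release and C11-BODIPY oxidation. Ferrostatin-1 and deferoxamine should rescue the cells. A falling dead fraction calls for a check on detachment or regrowth.

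At an early and a late time, measure glutathione, ferritin heavy chain and ferrous iron, including wells given steroid alone. Image iron immediately after 30 minutes in serum-free medium containing 1 µM FerroOrange, with no wash. Raised ferritin does not by itself show protection, since it can accompany the early excess of death.

If protection emerges, titrate dexamethasone and silence its receptor, expecting silencing to remove the benefit. Compare sorafenib, FINO2, RSL3 and FIN56 with attention to exposure length. Failure to protect against the last two would not negate an erastin effect. Finally, restore iron or silence ferritin, as their causal role is unproven.

Crossing has been established in only one cell line, so the longer recording must decide the matter here. For now, his caption should claim only increased death during the hours filmed.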